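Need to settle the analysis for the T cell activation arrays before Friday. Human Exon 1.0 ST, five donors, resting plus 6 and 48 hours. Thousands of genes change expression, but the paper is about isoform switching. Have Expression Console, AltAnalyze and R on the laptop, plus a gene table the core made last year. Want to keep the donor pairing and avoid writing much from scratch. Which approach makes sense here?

I would use limma's diffSplice in R, which keeps the pairing and tests whether each exon changes differently from the rest of its gene. Start from the 15 CEL files, since last year's gene table has no exon information.

In Expression Console, run exon-level RMA on the core probesets and export the log2 signals, DABG p-values and annotation. Keep probesets detected at p < 0.05 in at least three donors at one or more time points, and drop cross-hybridizing ones. Require the gene to be expressed in both conditions being compared, because genes switching on or off are a major source of false splicing calls.

Make donor and time factors, with resting as the reference, and run lmFit with model.matrix(~ donor + time). Pass the fit to diffSplice with transcript cluster IDs as geneid, then use topSplice for the 6 and 48 hour coefficients. The Simes test suits single-exon events. I would start at 5% FDR and a relative change of at least 1.5-fold, then inspect the leaders with plotSplice, distrusting exons near background or saturation. PTPRC (CD45) exons 4 to 6 should show more skipping by 48 hours. Plot relative exon change against gene log fold change, expecting a correlation near zero.

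AltAnalyze is useful afterward for domain annotation, or as a fallback if R stalls, provided you check how it handles pairing. For any splicing index, use RMA for both exons and genes. IterPLIER gene estimates tend to change more than PLIER exon estimates, so that combination makes exons look skipped in induced genes and included in repressed ones. These arrays lack junction probes, so confirm the headline switches by RT-PCR.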